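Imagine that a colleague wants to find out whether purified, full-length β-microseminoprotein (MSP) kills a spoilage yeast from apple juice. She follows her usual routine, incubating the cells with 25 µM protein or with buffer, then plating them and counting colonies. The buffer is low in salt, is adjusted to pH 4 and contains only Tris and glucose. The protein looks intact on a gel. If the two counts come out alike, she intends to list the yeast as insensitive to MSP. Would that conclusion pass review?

It would be premature. Against Candida albicans, purified MSP can show no killing in acidic buffer and yet kill once EDTA is added. Calcium inhibits the protein, and a recipe without calcium does not guarantee a sample without metals. Whether the same masking occurs with this spoilage yeast is unknown, but checking takes only two more conditions.

She should set up buffer, 25 µM EDTA, 25 µM MSP, and MSP with EDTA at 25 µM each, all at pH 4. The comparison that matters most is the mixture against EDTA alone, since her yeast may be harmed by the chelator itself. If it is, she should reduce the EDTA and repeat. Running the same set on C. albicans will show whether this batch can kill at all.

If only the mixture kills her yeast, she should report killing that requires EDTA, leaving open whether the chelator removed a metal or weakened the cells. She should list the yeast as insensitive under these conditions only if it survives both MSP treatments while the batch proves active against C. albicans.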